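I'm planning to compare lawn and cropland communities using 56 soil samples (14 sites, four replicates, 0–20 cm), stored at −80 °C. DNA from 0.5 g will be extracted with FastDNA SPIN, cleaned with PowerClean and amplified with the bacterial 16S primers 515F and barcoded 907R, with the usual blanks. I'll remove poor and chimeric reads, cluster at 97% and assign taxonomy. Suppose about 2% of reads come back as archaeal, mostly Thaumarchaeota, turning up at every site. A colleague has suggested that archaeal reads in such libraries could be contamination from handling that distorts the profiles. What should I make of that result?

Let's start with what the primers can bind. Although we call this pair bacterial, 515F targets a region conserved across bacteria and archaea. The 907R site is also well conserved, and the usual archaeal difference lies towards the primer's 5′ end, where a mismatch is readily tolerated. We should therefore expect some archaeal amplification whenever the template is there.

Now we can weigh your colleague's idea. Skin and reagents do contribute DNA, and skin can carry traces of Thaumarchaeota. But half a gram of topsoil holds roughly a hundred million to a billion or more prokaryotic cells. To supply 2% of reads, handling would have to add millions of archaeal genomes to sample after sample, while leaving the blanks clean and bringing no flood of skin bacteria. That is implausible. Meanwhile, ammonia-oxidising Thaumarchaeota are typically the dominant archaea in aerated soils, including lawns and cropland, so both their identity and their presence at every site fit a soil origin.

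Could they distort the comparison anyway? If we remove 2% of reads, a bacterial taxon at 10% becomes about 10.2%, and ratios between bacterial taxa stay the same.

So, with unremarkable blanks, we should read these as real soil archaea co-amplified by the primers. We can report them, filter them out before normalising the bacterial table, and carry on with the comparison. We just shouldn't treat 2% as their true abundance, because these primers may amplify the two domains with different efficiency.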